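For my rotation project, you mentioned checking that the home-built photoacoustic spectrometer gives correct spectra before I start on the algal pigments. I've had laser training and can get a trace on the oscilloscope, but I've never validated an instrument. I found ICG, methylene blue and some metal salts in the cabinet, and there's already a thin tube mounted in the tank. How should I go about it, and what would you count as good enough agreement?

Start with the metal salts, ideally copper sulfate and nickel sulfate, and compare their photoacoustic spectra with spectrophotometer readings of the same solutions. They don't bleach or fluoresce, whereas ICG and methylene blue fade, aggregate and stain tubing. If your tube is PTFE, aqueous ICG can stick to the wall and peak at a longer wavelength than in the cuvette, making a good instrument look miscalibrated.

Try 0.1 M copper sulfate, which peaks near 810 nm, and 0.5 M nickel sulfate, which has bands near 395 and 720 nm. Cobalt sulfate, near 510 nm, fills the visible gap for your pigments. Use a short cuvette if absorbance exceeds about 1.5. Wear gloves and collect the waste, as nickel and cobalt salts are sensitizers and carcinogens.

Warm up the laser and scan water first, then each salt without moving the tube. Use 5 to 10 nm steps, averaging about 50 pulses. Subtract the water trace, divide the peak-to-peak amplitude by pulse energy, and normalize each spectrum to its maximum. Measure that energy as close to the sample as possible at every wavelength, since this correction is the usual source of error. Finish with a twofold dilution series.

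I'd accept shapes agreeing within 5 to 10 percent of the maximum, peaks within about 10 nm, three refills within 5 percent, and a near-linear concentration response. A shared tilt suggests faulty energy correction, a shared shift suggests wavelength calibration, and flattened peaks mean you should dilute.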